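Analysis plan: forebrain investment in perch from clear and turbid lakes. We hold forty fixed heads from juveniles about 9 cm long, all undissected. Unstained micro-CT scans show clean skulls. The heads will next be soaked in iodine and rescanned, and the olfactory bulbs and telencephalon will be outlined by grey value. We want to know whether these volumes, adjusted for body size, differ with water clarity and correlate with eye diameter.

Both target regions lie close to the eyes, which still contain their lenses. Once loaded with iodine, lenses harden the X-ray beam and can darken neighbouring brain, shifting its outline. An error that varied with eye size could imitate the correlation we seek. Clean unstained scans do not exclude this, and calibration cannot repair it.

**Preparation.** Before staining, we will extract both lenses through small cuts at the corneal margin, severing their ligament and muscle without traction. Eye cups will remain seated and braincases closed.

**Staining.** Each head will be stirred at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), renewed daily. Pilot scans will adjust the provisional four days until the slower region shows clear edges, high contrast and an interquartile range past its peak.

**Checks.** The artefact's size is unmeasured and the evidence preliminary, so we will inspect every orbit for streaks before outlining. Regional shrinkage will be reported as 100 × (initial width − final width)/initial width.

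**Model.** We will then regress log volume on log body length, water clarity and eye diameter, accounting for lake.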